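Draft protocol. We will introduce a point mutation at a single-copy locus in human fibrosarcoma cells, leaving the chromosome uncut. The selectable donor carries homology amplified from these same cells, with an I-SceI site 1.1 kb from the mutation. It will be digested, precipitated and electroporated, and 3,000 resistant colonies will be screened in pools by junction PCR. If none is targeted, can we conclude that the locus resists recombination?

Comments. Strain differences between donor and chromosome would be most readers' first concern, but your homology comes from the recipient line.

My concern is that the molecule is put into its reactive form before delivery. Ends that promote recombination on arrival probably also expose DNA to degradation beforehand, so a failure to survive can pass for a failure to recombine. Here the digest creates those ends, and the locus would take the blame for an empty screen.

Whatever the mechanism, pre-cut donor in electroporated fibrosarcoma cells gives about a third as many resistant colonies as circular donor cleaved intracellularly. It may give no targeted clones even at a locus where intracellular cleavage gives around one per thousand colonies. That knowledge is limited to one line and locus, but it is enough to make your proposed conclusion unsafe. Revise as follows.

1. Electroporate 10 micrograms of circular donor with about 13 micrograms of plasmid expressing nuclear-localized I-SceI, in 0.8 mL.
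2. Keep the 1.1 kb spacing, since edits close to the cut are often lost.
3. Pilot this beside pre-cut donor and uncut donor without nuclease, matching total DNA with empty vector. Plate about 500 cells from each without drug to correct for survival.
4. Enlarge the screen to at least 10,000 colonies, since a workable locus may give only three targeted clones in that many.
5. Verify both junctions, confirm loss of the unmodified locus product, and sequence the mutation.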